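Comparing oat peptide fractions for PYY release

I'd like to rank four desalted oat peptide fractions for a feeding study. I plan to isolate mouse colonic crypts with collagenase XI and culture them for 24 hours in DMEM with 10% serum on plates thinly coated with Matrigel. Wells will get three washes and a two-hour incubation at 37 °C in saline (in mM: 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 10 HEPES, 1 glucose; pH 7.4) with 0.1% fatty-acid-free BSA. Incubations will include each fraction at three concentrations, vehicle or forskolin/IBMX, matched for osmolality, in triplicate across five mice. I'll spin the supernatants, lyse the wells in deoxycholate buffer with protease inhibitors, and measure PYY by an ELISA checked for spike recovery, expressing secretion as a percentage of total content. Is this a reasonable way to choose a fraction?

Picture the PYY starting inside L cells attached to a thin film of Matrigel. By the end, we assume it is either dissolved in the supernatant or still in the well. There is a third destination, though: cells that lift off are spun into a pellet, and the plan never measures that pellet.

Would many cells lift? The saline contains calcium but no magnesium. Integrins depend on magnesium to grip the matrix, and calcium is a poor substitute. After three washes and two warm hours, young crypt cultures could loosen appreciably. Their stored PYY would vanish from the denominator, inflating percentage secretion. For a rough illustration, releasing 10 units out of 100 reads as 18% if half the remaining content is discarded. Vehicle wells would not necessarily correct this, because fractions may differ in how they bind residual metal ions or disturb attachment. Forskolin could still give a convincing response and conceal the problem.

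Once released, PYY could stick to plastic or be clipped by peptidases. The BSA limits adsorption, washing removes most serum enzymes, and the main clipped form, PYY(3–36), is still read by the usual total-PYY assays, so this worries me less. Spike recovery addresses interference from the oat material, while detergent and inhibitors should recover the peptide in attached cells. Desalting and matched osmolality make salt effects unlikely, and low glucose provides a reasonable baseline. Digestion may alter the fractions before they reach the colon, but testing that is the feeding study's job.

As written, the assay risks ranking fractions partly by how much they detach cells. I am confident that the missing magnesium is worth correcting, though less sure how large the bias would be. I would make two changes: add about 1.2 mM magnesium chloride to the wash and incubation saline, and lyse each supernatant pellet together with its well so that total content is complete. With those, this is a reasonable way to choose a fraction.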